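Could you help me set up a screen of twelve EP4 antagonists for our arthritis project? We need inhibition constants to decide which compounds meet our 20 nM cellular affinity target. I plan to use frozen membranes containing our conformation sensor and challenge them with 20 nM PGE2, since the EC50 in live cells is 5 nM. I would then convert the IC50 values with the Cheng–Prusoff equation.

Measure the PGE2 EC50 in those membranes first, because both your challenge dose and your conversion depend on it. Breaking cells often lowers prostanoid receptor affinity, even for a direct sensor in the same buffer. Anticipate 50–150 nM, at which your intended 80% challenge would deliver only about 10–30%.

1. Titrate PGE2 from 1.5 nM to 5 µM in eight half-log points, using membranes and live cells side by side. Verify that both level off. Reports of the loss vary between laboratories, so this is your test of whether it applies.
2. Set the challenge concentration A to four times the membrane EC50, giving 80% for a Hill slope of one.
3. For competitive antagonists at equilibrium, calculate Ki = IC50/(1 + A/EC50) with the membrane EC50.
4. Label these as membrane constants. Antagonists can also bind roughly tenfold more weakly after disruption, so a correctly calculated Ki could still wrongly fail your cellular target.
5. Before rejecting compounds, compare Schild plots for a few in both preparations, and confirm your shortlist in live cells.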